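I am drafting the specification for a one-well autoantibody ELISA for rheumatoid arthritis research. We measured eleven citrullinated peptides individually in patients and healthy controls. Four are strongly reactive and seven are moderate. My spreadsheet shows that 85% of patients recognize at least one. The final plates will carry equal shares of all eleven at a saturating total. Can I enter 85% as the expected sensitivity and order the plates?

Entering 85% would probably overstate sensitivity, because it counts patients whose modest reactions may not survive pooling. Combined peptides generally yield less than the patient's best one alone, even with surplus antigen. Loss of two-armed binding is the likely, though unproven, explanation. Allow several percentage points for a strong panel and possibly twenty or more for a moderate one. Outcomes are inconsistent across laboratories, so your combination needs measuring before you order.

1. Coat the four strong peptides at one quarter of the total each.
2. Compare this coating with separate wells using the same sera and detection chemistry, including borderline and single-peptide responders.
3. Subtract each serum's no-peptide blank and set a control-based cutoff for every candidate coating.
4. Compute retention as combined signal over highest individual signal, with a separate estimate for weak responders. Flag patients whose highest signal is under the cutoff divided by typical retention.
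5. Accept each moderate peptide only for a net gain in positives at matched specificity.
6. Specify the sensitivity measured in independent patients, alongside that of separate wells and the best single peptide.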